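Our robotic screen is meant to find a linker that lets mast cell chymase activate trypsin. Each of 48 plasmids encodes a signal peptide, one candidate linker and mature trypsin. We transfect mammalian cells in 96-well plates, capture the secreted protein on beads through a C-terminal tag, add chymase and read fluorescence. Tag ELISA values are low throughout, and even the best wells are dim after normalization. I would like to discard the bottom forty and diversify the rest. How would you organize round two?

Keep all 48 for now, and change the backbone. In every plasmid, the linker has displaced trypsinogen's acidic propeptide. Losing that segment can reduce secretion and cut activity after activation to something like a quarter, which could push good linkers into your background. ELISA normalization cannot repair this, because it counts tagged protein whether or not that protein can be activated.

1. Reclone in the order signal peptide, complete native trypsinogen propeptide, linker, mature trypsin and C-terminal tag. Each intended cut must expose the exact mature N-terminus, so that the propeptide leaves with the linker.
2. Start with a few linkers, including poor scorers, and run both backbones on the same plate. The benefit is established for very few constructs and its mechanism is unknown, so check it for chymase. If it holds, transfer the whole panel.
3. Keep separate columns for yield and activity per milligram. When both are low, suspect the backbone before the linker.
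4. Sample wells with and without chymase over a day to choose the incubation time. Include chymase alone to check for direct cleavage of the fluorescent substrate.
5. Titrate substrate for the leading candidates and calculate the signal window as activated Vmax divided by untreated Vmax. A good trypsin construct may reach roughly a hundredfold, though yours may differ.
6. Scale up the finalists. Look for propeptide loss on an immunoblot, and locate the cut by N-terminal sequencing.
7. Challenge them with other proteases expected in your samples. The restored segment is cleavable by enterokinase, and you cannot count on the leftover linker to keep trypsin inactive. Samples containing enterokinase are therefore unsuitable. Check for inhibition as well if you will use serum.

Choose which linkers to diversify from this new ranking.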